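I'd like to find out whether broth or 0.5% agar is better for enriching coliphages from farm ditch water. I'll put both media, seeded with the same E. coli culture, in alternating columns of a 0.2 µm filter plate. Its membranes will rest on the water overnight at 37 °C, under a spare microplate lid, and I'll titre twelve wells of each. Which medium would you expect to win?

Before choosing, consider a condition that both arms share: each is a little liquid held over pores, with an opening to the air. Such volumes can dwindle even beside a plentiful supply, because contact doesn't ensure refilling. And a loss imposed on two treatments need not harm them equally.

A microplate lid leaves that opening over all your wells, and the ditch water won't dependably make up the difference. Evaporation, downward drainage or both are probably responsible. The penalty may vary with phage and host, but it is likely to be uneven: broth gives lower titres, whereas soft agar can give no recovery. So I'd expect broth to win, and you might abandon agar for a failure caused by the cover. In properly closed wells, agar boosts some phages considerably and makes no difference to others.

For a fair contest, seal every well with adhesive PCR film. The phages don't need evaporation to carry them in, and limiting the air won't stop enrichment. Work the film onto each rim, taking care not to push on the membranes, and enclose plate and sample in a lidded tray with a Parafilm-wrapped joint. Note the fill levels at the start, and compare the media only if those levels have held by morning.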